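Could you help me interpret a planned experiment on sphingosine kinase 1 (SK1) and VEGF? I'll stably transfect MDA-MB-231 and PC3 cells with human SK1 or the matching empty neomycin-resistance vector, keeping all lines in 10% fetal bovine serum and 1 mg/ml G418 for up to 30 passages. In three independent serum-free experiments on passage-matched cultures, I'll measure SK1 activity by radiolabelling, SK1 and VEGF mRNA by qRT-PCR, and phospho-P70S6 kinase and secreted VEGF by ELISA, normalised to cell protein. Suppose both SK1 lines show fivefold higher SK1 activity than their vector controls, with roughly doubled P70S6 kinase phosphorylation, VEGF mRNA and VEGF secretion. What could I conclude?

The natural reading is that raising SK1 increases P70S6 kinase phosphorylation and VEGF production in both cell lines. The fivefold rise in activity shows that the introduced enzyme works, and the matching rises in VEGF mRNA and secretion suggest that the extra protein largely reflects extra transcript.

Could transfection and months in G418 have produced this instead? Selection can stress cells, and both mTOR signalling and VEGF respond to stress. To explain your result, however, it would have to affect the SK1 cells differently from their controls. Your vector lines carry the same resistance gene and experience the same drug concentration, passaging and serum withdrawal, so those effects are present on both sides of the comparison. An unusual integration site or random drift could shift one line, but is unlikely to double the same readouts in separately derived breast and prostate lines.

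The straightforward reading therefore holds. You could conclude that stable SK1 overexpression roughly doubles P70S6 kinase phosphorylation, VEGF mRNA and VEGF secretion per unit of cell protein in MDA-MB-231 and PC3 cells under serum-free conditions. Whether P70S6 kinase mediates the VEGF increase is a separate question for an inhibitor or knockdown experiment, but your data would place SK1 upstream of both.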